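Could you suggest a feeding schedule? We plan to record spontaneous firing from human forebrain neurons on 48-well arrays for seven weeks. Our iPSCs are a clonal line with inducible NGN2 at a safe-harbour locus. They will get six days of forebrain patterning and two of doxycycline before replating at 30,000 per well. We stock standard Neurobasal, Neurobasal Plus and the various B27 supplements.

Patchy induction is the usual fear, but a clonal safe-harbour line makes that unlikely. I would think harder about changing medium so soon after the cells acquire their fate. While identity is unsettled, ingredients meant as nourishment can act as developmental instructions.

Your neurons will still be responsive at replating, and Neurobasal Plus/B27 Plus at that stage pushes them posterior, raising HOXA1 and lowering TBR1. Retinoids are the suspected cause, though this is unproven. The cells fire anyway, so you would report forebrain activity from cultures that had drifted away from forebrain.

Keep patterning ahead of doxycycline, and withhold Plus for the first week. Replate in standard Neurobasal with B27 without vitamin A and your usual additives. Replace 70% on day two, and stay retinoid-free at the full change on day five. On day seven, move to Plus, which now supports strong firing with little change in gene expression, and replace half every four to five days.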